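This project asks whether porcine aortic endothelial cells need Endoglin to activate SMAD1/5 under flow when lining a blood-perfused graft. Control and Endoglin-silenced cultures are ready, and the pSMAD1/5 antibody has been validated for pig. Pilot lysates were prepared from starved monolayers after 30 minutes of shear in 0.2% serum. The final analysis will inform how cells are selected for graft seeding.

We will base the primary comparison on unstarved cultures maintained in 20% serum, including static controls, and sample at 30 minutes and 24 hours. Dilute serum deprives cells of BMP9/10 and can exaggerate their reliance on Endoglin, while brief flow misses adaptation. In HUVECs, rich medium removes the acute knockdown deficit, and prolonged flow reveals elevated pSMAD1/5. Pig cells may differ, so we will test silenced against control cultures for changes in either direction at each time. A requirement will be declared only if induction remains impaired with abundant ligand.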